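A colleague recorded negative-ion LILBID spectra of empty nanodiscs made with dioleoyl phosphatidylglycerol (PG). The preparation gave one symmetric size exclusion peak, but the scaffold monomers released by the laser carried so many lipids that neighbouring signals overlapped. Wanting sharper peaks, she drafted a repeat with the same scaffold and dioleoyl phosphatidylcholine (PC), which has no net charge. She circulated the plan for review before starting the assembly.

Most people would first remove the anionic headgroup, just as she proposes, because salt bridges and hydrogen bonds grow stronger once water is gone. That swap is unlikely to sharpen anything. With dioleoyl chains, PC, PG and phosphatidylserine all stay on the scaffold in similar numbers. The scaffold lies mostly against tails, though nobody should treat that explanation as proven.

She should keep PG and change to dimyristoyl chains, which can be expected to shed nearly half the attached lipids. Changing to dimyristoyl PC would forfeit the benefit, since PC retention stays high even with short saturated chains. If her discs are about 12 nm across, going to 8 nm should remove a few more dimyristoyl lipids.

This guidance has no error estimates behind it, so she should verify it on homogeneous discs at one disrupting laser energy. Using full widths at half maximum on a mass axis, she can calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass. She should check N against resolved adducts and call a gap of one or two a tie unless replicates separate the samples.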